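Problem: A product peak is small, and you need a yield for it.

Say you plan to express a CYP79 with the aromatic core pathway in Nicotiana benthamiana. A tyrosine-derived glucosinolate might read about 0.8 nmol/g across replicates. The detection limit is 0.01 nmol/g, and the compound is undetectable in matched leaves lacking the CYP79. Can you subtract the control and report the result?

Yes. Subtraction misleads when the no-CYP79 control contains a product at a level near the candidate's. An active CYP79 can make that background vanish, so deducting it may erase a minor activity, and a reading equal to it stays unresolved.

Your control has none of this compound, down to a limit far below the signal, so there is no background to lose. Subtract as usual and report about 0.8 nmol/g with the aromatic core pathway, listing the measured values and controls alongside.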